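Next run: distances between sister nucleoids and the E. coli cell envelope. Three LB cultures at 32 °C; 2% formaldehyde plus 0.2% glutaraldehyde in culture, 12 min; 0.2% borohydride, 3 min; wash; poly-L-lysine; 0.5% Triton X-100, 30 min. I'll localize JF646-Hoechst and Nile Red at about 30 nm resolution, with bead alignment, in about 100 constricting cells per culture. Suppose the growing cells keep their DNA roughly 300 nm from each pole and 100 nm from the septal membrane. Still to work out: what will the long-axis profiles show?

I am trying to distinguish gaps of 300 and 100 nm at about 30 nm resolution, with the channels aligned on beads. The optics are adequate, so what matters is whether the preparation preserves those gaps.

Fixation could move the nucleoid, which does reorganize within minutes when transcription or translation stops. To erase the asymmetry, though, it would have to change one gap by about 200 nm relative to the other. Adding formaldehyde and glutaraldehyde directly to the culture avoids prior starvation or centrifugation, and glutaraldehyde rapidly crosslinks the crowded protein around the DNA. There is also no solvent dehydration to collapse it. I could believe shifts of a few tens of nanometres, but wholesale repositioning seems unlikely.

Next I wonder what Nile Red marks after Triton, which can extract inner membrane lipid. The fixed cell and its wall should keep their shape, and the more detergent-resistant outer membrane should still provide an outline. Since the two membranes are only roughly 20 to 30 nm apart, this might slightly enlarge the measured gaps, proportionally more at the septum. It would not hide the difference, although I would describe the measurements as distances to the envelope.

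I therefore expect the long-axis profiles to reproduce the living arrangement. Nile Red should peak at both poles and at the constriction, most clearly where the septum is well advanced. JF646-Hoechst should show two broad, possibly lobed, sister nucleoids with a dip at midcell. Each should end roughly 300 nm from its pole and roughly 100 nm from the septal membrane, give or take a few tens of nanometres, so the sisters will sit visibly closer to the division site than to the old poles.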